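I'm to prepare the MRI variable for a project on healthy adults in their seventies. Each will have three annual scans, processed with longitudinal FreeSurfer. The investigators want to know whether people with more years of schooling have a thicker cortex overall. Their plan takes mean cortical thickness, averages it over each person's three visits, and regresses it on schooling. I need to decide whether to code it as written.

The three visits are being averaged, so the outcome is how thick a person's cortex is. Nobody's rate of change enters the model.

I would worry about this schedule if we were asking who thins fastest. True slopes differ so little relative to scan error that two years gives reliability of only about 0.25, and whole-cortex thickness does little better than an ordinary region. That question would have me asking for six to eight years.

Here the signal is the standing difference in thickness between people, which is large compared with rescan error. A single good scan already measures it well, and averaging three reduces the visit-to-visit error further. The hypothesis also concerns the cortex overall, so the global mean is the measure that fits.

I'll do the usual inspection of the surfaces, take mean thickness at each visit, and average the three values for each participant. Then I'll regress that on schooling with the usual adjustment for age, sex and scanner, and report the coefficient with its confidence interval.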